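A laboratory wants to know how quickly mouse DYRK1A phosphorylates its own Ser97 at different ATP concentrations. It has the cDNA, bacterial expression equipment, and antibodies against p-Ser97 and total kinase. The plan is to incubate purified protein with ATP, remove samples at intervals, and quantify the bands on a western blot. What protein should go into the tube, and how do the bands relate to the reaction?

Each band sums two contributions:

Signal = phosphate acquired during expression + phosphate acquired in the tube.

We need the first term small and the second large. Ser97 is modified once, during folding, so ordinary expression spends the reaction early. Lambda phosphatase erases the first term, but the enzyme remains mature and the second stays near zero.

Expression at about 6 °C also shrinks the first term. Yet cold-expressed wild type gains no p-Ser97 with ATP. The likely reason is that Ser97 needs prior activation-loop tyrosine phosphorylation, which cold may also suppress.

It follows that we should keep the cold and mimic the prerequisite with a negative charge. Make Y319E or Y319D, checking the numbering in your isoform. Leave Tyr321 intact, since acidic replacements there aggregate. Induce a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C, purify cold without phosphatase, and react at 37 °C.

Subtracting a matched no-ATP signal now isolates the second term. First check that 100 µM ATP for two hours raises p-Ser97 only in the mutant. Your rates will describe a mimic that probably captures only part of natural folding.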